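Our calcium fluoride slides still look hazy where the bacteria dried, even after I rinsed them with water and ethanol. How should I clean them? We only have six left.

The haze is most likely a film of protein and other cell material, which ethanol tends to fix in place. It usually needs detergent and gentle wiping. Try this on your worst slide first:

- If the bacteria could still be viable, disinfect by your approved method, avoiding the autoclave.
- Soak for 15 to 30 minutes in 1% SDS or a little plain washing-up liquid in deionised water, at room temperature.
- Wearing gloves, wipe lightly with wet lens tissue or a soft swab. Work over a padded surface, since calcium fluoride scratches and chips easily.
- Rinse thoroughly with deionised water, finish with ethanol or isopropanol, and blow dry with nitrogen or a clean air bulb.

If haze remains, take a Raman spectrum there and compare it with an unused corner, then look at both under the microscope:

- Bands near 1003, 1450, 1660 or 2930 cm⁻¹ mean there is still biological residue. Soak for about 30 minutes in an enzymatic detergent, such as fresh 1% Tergazyme, then wipe and rinse again.
- Small crystals suggest dried buffer or medium, which a few changes of deionised water should remove.
- A rough or pitted patch showing only the calcium fluoride peak near 321 cm⁻¹ suggests etching or scratching. That needs repolishing, so compare an optical workshop's quote with the price of Raman-grade replacements.

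Avoid acids, which attack the surface and can release hydrogen fluoride, and cleaners containing ammonium salts. Skip sonication and sudden temperature changes, which can crack the slides, and overnight soaks, because the material is slightly soluble in water.

A faintly hazy slide is still usable if its blank spectrum is clean and you can find your cells. Otherwise, spot onto a clear area or the reverse face. From now on, wash slides the same day, with detergent before the final alcohol rinse, and spare your six by using aluminium foil for Raman work that doesn't need transmitted light.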